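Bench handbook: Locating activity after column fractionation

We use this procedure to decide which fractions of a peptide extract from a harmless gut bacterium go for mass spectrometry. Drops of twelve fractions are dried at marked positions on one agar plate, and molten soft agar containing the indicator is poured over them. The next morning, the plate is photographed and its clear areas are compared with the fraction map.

Clearing develops wherever active material ends up. Poorly diffusing peptides can stay on the surface, where pouring apparently sweeps them into streaks and distant patches.

1. Record clearing across the entire plate, because ragged or detached areas can be real activity.
2. Leave fractions touched by streaks or patches unresolved, because the material may have come from another drop.
3. Retest fractions on separate plates, alongside a solvent-only plate, because position cannot identify the source.
4. Keep fractions whose inhibition recurs, whatever its shape, because each pour flows differently.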